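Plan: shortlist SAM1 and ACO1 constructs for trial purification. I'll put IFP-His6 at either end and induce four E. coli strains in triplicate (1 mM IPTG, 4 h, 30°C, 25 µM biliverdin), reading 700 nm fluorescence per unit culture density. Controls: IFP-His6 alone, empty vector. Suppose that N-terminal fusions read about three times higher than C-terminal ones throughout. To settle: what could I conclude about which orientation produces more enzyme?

Let's sketch what has to happen for each fusion to glow. With IFP first, we can get fluorescence even if translation stops early or the enzyme is later degraded. With IFP last, the ribosome normally has to finish the enzyme first. Equal full-length yields would look threefold different if two-thirds of the N-terminal signal came from fragments. That is substantial, but credible with strong induction in E. coli, and neither control would reveal it.

We also can't assume equal brightness per molecule. IFP must fold and attach biliverdin near its own N terminus, and an upstream enzyme could hinder that. A twofold brightness difference plus one-third fragment signal would explain the whole gap. Both biases follow the construct, so they could recur across strains and enzymes. Of course, placing IFP first could also improve translation initiation and really raise yield.

We can conclude that N-terminal fusions give more fluorescent IFP per unit density, but we can't yet say which orientation makes more enzyme. Before dropping either, we should run total and soluble fractions from equal cell amounts on an anti-His blot, comparing full-length bands with free IFP at roughly 36 kDa. We then shortlist on soluble, full-length fusion and check activity after purification.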